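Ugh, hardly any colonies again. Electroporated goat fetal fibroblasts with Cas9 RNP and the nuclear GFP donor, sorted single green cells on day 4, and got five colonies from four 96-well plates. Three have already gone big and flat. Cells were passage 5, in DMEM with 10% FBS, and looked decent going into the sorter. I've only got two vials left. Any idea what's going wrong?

Big, flat cells suggest senescence, most likely from growing primary fibroblasts alone after electroporation and sorting. Sorter damage comes next, then toxicity from the donor DNA or the edit.

Thaw one vial and refreeze several aliquots at the first split. Grow the cells in DMEM/F12 with 15 to 20% FBS and 5 ng/mL bFGF, at 5% oxygen if you can. For cloning, include 30 to 50% filtered conditioned medium.

Sort around day 7 to 10, since much of the green on day 4 can be unintegrated donor if it has its own promoter. Use a 100 or 130 µm nozzle, low pressure and a viability dye, and take moderately green cells.

Run a pilot with one plate each of untreated cells diluted by hand, untreated cells sorted, and edited cells sorted. If all do badly, it's the culture conditions or the cells, so try another serum lot. If both sorted plates fail, it's the sorter. If only edited cells fail, titrate the donor down and check whether your target locus matters for growth.

The fallback is to bulk sort, seed 100 to 200 cells per 10 cm dish and pick with cloning rings after 10 to 14 days. Meanwhile, check your two remaining colonies by junction PCR and freeze them early, as one may be all you need.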